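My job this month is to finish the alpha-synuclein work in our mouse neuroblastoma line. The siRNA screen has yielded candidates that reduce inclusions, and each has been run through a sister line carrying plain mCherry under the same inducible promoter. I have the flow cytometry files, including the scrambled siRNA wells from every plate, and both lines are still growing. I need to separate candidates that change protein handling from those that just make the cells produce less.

The routine move would be to keep everything as bright as the scrambled wells, but that assumes the scramble does nothing. It could silence a mouse gene that the promoter depends on. I would then be approving candidates for lowering expression just as much as my control does, and the error would repeat faithfully on every plate.

How much could this matter? With the scramble at a fraction c of normal and an allowed drop t, I admit losses up to 1 − c(1 − t). Supposing c were 0.7, my 10% allowance would really be 37%.

First I'll check both strands against mouse transcripts for 19-base matches. I want none, since this reagent enters every comparison. Even that won't clear it, as siRNAs can act through shorter matches.

The deciding work is at the bench. I'll look for wells without siRNA in the old files, then run untreated cells, the scramble and an unrelated control side by side with equal induction. Independent repeats will give me each control's ratio to untreated and its confidence interval. I need intensity per cell as well as percent positive, because dimmer cells can remain inside the gate.

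Agreement well within my allowance means no adjustment. An equal dip in both controls suggests a general transfection effect, so I'd stay with dose-matched controls. A dip in the scramble alone means replacing it. In that case I'll multiply the old ratios by c as a stopgap and rerun the survivors against a validated control in both lines, since inclusions could be affected too.

Next I'll dial down the inducer to learn how much lost expression changes inclusions by itself, and put my allowance below that. Candidates must repeat with non-overlapping siRNAs and hold against either clean control. I'll rank them by expression changes within 10%, 20% and 30%.

I shouldn't presume a fault, as the evidence is thin and comes from fly cells. For now, I can claim only that candidates resemble an untested scramble.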